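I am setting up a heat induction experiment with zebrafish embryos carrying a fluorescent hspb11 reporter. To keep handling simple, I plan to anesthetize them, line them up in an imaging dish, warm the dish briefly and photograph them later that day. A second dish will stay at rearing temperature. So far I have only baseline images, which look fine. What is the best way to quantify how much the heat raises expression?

Change the order first: warm the embryos unanesthetized and immobilize them only for imaging. Mild heat seems to switch this reporter on through increased muscle activity. Ordinary tricaine, even if present only during heating, abolishes the response, so your two dishes would probably look alike.

Prepare four groups of 20–30 embryos at 48 hpf: heated and unheated, each with and without about 640 μM tricaine during the treatment hour. Heat at 37 °C and check that the unanesthetized embryos move more. Small wells will keep them organized while letting them twitch. Wash out the drug, wait 4–5 hours, then anesthetize all groups and measure trunk fluorescence in one orientation.

Fold induction is the heated mean divided by the unheated mean from the same anesthetic condition. The drug-free ratio answers your question and should exceed one. The tricaine ratio should sit near one.

The mechanism rests on limited evidence, and tricaine could have other effects. If you want to claim activity dependence, confirm it with an unrelated means of paralysis.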